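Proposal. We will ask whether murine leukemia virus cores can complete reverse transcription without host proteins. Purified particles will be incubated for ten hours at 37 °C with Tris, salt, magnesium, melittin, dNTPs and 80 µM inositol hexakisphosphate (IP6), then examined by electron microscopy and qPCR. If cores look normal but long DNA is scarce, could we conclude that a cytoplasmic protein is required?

Review. The inference relies on normal appearance to certify that everything else is in working order. Yet things can look right well before all the conditions for success are met. In worm embryos, gut nuclei can reach their expected positions although the cells containing them never rotate, so scoring nuclei hides the failure.

Here, well-formed cores would flatter the buffer, and you might hunt for a protein to explain a shortage of small molecules. Under these conditions, efficient synthesis requires millimolar ribonucleotides in addition to IP6 and dNTPs. The mechanism is unknown, but stability alone cannot explain it, because GTP, UTP and surplus IP6 all protect cores without restoring full activity, whereas ATP or CTP at 6.7 mM suffices.

Please include neutralized ATP at 6.7 mM, GTP at 1.75 mM, UTP at 0.7 mM and CTP at 0.18 mM. Keep your present mix as the omission control, and compare long products before invoking a host protein.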